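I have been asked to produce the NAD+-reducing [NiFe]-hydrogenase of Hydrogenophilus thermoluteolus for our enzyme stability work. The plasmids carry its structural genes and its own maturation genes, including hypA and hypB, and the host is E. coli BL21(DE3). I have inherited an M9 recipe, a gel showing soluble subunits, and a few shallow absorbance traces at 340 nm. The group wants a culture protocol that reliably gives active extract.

The gel cannot tell me whether the active sites are filled. BL21 imports nickel poorly, so I must supplement it, but a borrowed dose could cost me activity. The soluble Cupriavidus necator enzyme in M9 autoinduction needs only 1 µM, even without a permease, and 25–100 µM adds nothing or lowers activity. Its IPTG-induced regulatory counterpart can improve up to 100 µM, even with a permease. The evidence is thin, labs disagree, and nobody knows why, so I must check my own strain.

1. I will estimate demand by dividing yield in mg/L by mass in kDa. Assuming 20 mg/L and roughly 200 kDa gives 0.1 µM nickel, a lower bound because uptake is incomplete.

2. I will confirm the genes. With HypA and HypB present, 1 µM is a sensible start. The permease HoxN1 is worth considering, since it doubles or triples activity for the soluble Cupriavidus enzyme, which extra nickel cannot do.

3. I will allow slow maturation in M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin. Cultures will grow at 22–25°C, with several harvests around 36–40 hours, because subunits may separate later.

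4. Most importantly, I will compare 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2 in triplicate, recording growth as well as activity.

5. I will lyse under argon with 50 mM succinate and follow H2-dependent NAD+ reduction, adding 5 µM NADH to remove the lag. Specific activity in U/mg is (ΔA340 per minute × assay mL)/(6.22 × path length in cm × mg protein).

The lowest dose that reaches maximal specific activity goes into the protocol. If every dose performs badly, I will revisit induction, harvest and lysis, since those conditions also come from another enzyme.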